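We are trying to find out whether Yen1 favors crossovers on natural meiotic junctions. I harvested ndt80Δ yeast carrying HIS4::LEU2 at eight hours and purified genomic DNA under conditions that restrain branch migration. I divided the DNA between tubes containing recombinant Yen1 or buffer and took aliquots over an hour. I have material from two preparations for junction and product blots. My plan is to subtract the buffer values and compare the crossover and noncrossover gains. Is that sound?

An untreated control measures background correctly as long as the enzyme leaves the source of that background alone. This can fail in living ndt80Δ cells, which keep making double-strand breaks. An induced nuclease probably cuts young intermediates that were heading toward noncrossovers, so subtraction undercounts its own noncrossovers. In that setting, breakage has to be stopped before induction.

You added Yen1 to purified DNA. Your tubes have no machinery for making meiotic breaks or repairing them, and both reactions start with the same fixed pool of molecules. Your subtraction is sound, so proceed as planned.

1. Stop and deproteinize all aliquots identically, keeping the conditions that stabilize junctions.
2. Crosslink a portion with psoralen, digest it with XhoI, and quantify junctions. Use a two-dimensional gel to confirm that the starting material consists mostly of interhomolog double junctions.
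3. Digest another portion with XhoI and NgoMIV. Express crossovers and noncrossovers as percentages of lane signal, using exposures in the linear range.
4. For each tube, subtract the starting value of each product from its final value. This removes the recombinants made before harvest.
5. Calculate (crossover gain with Yen1 − crossover gain with buffer)/(noncrossover gain with Yen1 − noncrossover gain with buffer). The buffer terms account for handling and should be small.
6. Check that junctions disappear as products appear, and that the parental bands show no general degradation.
7. Work out the ratio separately for each preparation and report both values.

A ratio near one indicates unbiased cleavage, while a much larger one indicates a preference for crossovers. Two preparations at one hotspot will not resolve subtle differences. Describe the result as the behavior of Yen1 on deproteinized junctions, since proteins bound to those junctions in a cell may affect how they are cut.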